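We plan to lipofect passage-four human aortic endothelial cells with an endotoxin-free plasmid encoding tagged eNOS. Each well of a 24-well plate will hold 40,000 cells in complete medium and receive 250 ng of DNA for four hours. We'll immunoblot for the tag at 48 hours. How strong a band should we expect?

Most people would worry about endotoxin, but your preparation excludes that. I'm more interested in the fact that you put foreign material into living cells and then ask them to be productive. Cells react to preparation, and their performance often drops before anyone measures it. One human line used for electrical recording blisters when pipetted or given fresh medium, probably because of a stray mutation, and becomes hard to record from.

Your provocation is the plasmid. It probably alerts the cGAS–STING DNA sensor, whose interferon response suppresses the transgene. Expect a faint band, which you might wrongly blame on delivery alone.

Inhibiting the downstream kinases TBK1 and IKKε with MRT67307 gives about four to five times more protein, even in complete medium. Cut the DNA to 100 ng per well, or 2.5 µg per million cells. Add 5 µM inhibitor just before the complexes, and again in fresh medium after the four-hour rinse, because those first hours alone are ineffective. Wash it out at 24 hours and harvest at 48.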